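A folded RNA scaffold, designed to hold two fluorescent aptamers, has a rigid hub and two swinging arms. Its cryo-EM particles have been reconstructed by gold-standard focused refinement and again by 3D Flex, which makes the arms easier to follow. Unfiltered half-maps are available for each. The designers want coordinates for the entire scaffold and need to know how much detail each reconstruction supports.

Calculate the half-map Fourier shell correlation without a mask, and read it to Nyquist. The reason follows from how the halves are made.

Write their Fourier coefficients as F₁ = S + N₁ and F₂ = S + N₂, with signal S and independent noise N. In each shell,

FSC = Re Σ(F₁F₂*) / √(Σ|F₁|² Σ|F₂|²).

Independent terms average away in the numerator, leaving approximately Ps/(Ps + Pn), where P denotes power. This vanishes when signal runs out.

A deformation model common to both halves may add a common error C. Treating the terms as uncorrelated gives

FSC ≈ (Ps + Pc)/(Ps + Pc + Pn).

Correlation can now survive without signal. If C lies mainly in solvent, a tight mask removes most of Pc, so the usual masked curve looks healthy without showing that the molecule is unaffected. Noise substitution addresses a different term, the correlation created by masking.

The focused reconstruction has no deformation model and supplies the control. Compute unmasked and identically masked curves for both. A high-frequency plateau, hump or climb confined to the flexible reconstruction implicates C, so record its onset. One present in both suggests another source, such as repeated particles. Next compare local resolution and density for the hub and each arm.

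With no anomaly and better density, refine against the flexible map to its local resolution. With an anomaly, S and C cannot be separated from the onset onward. Use that map only for arms resolved at distinctly coarser resolution, low-pass filtered to that resolution or slightly coarser. Fit known aptamer structures with distance restraints, without interpreting individual bases, then refine the entire scaffold against the focused map under reference restraints.

Confirm that helices follow the filtered density, compute model-map FSC against the focused map, and report both half-map curves and each region's source map. This derivation is a simplification: the artifact's cause is unsettled, and a clean curve cannot exclude bias.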